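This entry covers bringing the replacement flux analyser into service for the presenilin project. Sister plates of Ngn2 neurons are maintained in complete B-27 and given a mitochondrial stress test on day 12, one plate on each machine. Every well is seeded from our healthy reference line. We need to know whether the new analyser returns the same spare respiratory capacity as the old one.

Use the routine medium and schedule. Antioxidant-rich feeding is a problem when it hides a difference between mutant and control neurons. These plates carry a single healthy line, so there is no genotype difference to hide.

1. Seed and feed paired plates identically, so that culture variation contributes as little as possible.

2. Run them simultaneously with shared preparations of oligomycin, titrated FCCP, and rotenone with antimycin A, because dosing differences can resemble instrument bias.

3. Deduct the final rate from both the FCCP and last baseline rates to remove nonmitochondrial consumption. Divide the corrected FCCP rate by the corrected baseline to get spare capacity.

4. Repeat with fresh pairs and judge the differences against a preset tolerance, since one pair cannot separate plate effects from machine effects.

Mutant comparisons follow a separate procedure, using B-27 minus antioxidants from day 5 and readings on days 12 and 20. Not every lab sees a deficit that way, so test both supplements when that work begins.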